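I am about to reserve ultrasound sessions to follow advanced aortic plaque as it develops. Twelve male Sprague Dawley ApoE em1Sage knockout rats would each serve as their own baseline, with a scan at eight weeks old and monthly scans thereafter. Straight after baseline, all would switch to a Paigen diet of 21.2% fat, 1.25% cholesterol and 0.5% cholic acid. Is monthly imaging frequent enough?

Your first follow-up comes after a month on a diet that kills young males of this line in roughly two weeks. You could end up with baselines alone.

Because survival differs among laboratories, look for in-house records matching your line, sex, age, diet and duration. Good survival lets you proceed with monitoring, while diet-related deaths call for another diet, checked likewise. Without records, pilot three or four knockouts beside normally fed controls for at least four weeks, observing twice daily under approved humane endpoints and stopping at any death or distress. Book the scanner once a diet passes.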